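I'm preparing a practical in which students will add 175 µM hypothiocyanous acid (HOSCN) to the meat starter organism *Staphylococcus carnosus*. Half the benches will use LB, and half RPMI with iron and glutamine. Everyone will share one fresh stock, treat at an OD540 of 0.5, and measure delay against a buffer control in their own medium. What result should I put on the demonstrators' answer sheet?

Different baseline growth rates won't be mistaken for inhibition, since each bench has a control in its own medium.

The harder part is that you're ranking two complex environments before measuring either. It is natural to reason that the richer one will mop up a reactive compound and shelter the cells. But the leaner one has chemistry of its own, and organisms raised in it may defend themselves differently. Knowing one contribution doesn't give you the total.

Your sheet could easily predict a long delay in RPMI and a short one in LB. Demonstrators might then tell students with correct results that they had swapped their flasks.

In *S. aureus* COL, the order is the reverse of that prediction. HOSCN at roughly 135–250 µM holds up growth in LB for an hour or two, followed by recovery, yet even 250 µM has little effect in supplemented RPMI. My tentative expectation is therefore a longer delay in LB. The evidence covers only that strain, though, and no mechanism is established, so your organism could differ.

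Rehearse before printing anything. Split three cultures per medium at your planned density, give 0, 135, 175 and 250 µM from a single batch, and watch them for four hours. If neither medium shows inhibition, re-assay the stock. If only LB does, write that the cells are more sensitive in LB despite its richness, and that the explanation remains open.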